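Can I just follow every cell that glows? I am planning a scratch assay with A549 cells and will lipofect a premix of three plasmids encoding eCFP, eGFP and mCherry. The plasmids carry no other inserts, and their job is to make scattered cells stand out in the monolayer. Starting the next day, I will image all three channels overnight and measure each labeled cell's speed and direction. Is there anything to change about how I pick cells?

Taking any glowing cell is the usual practice, and it goes wrong when the conclusion requires every plasmid in that cell. After a three-plasmid lipofection of A549 cells, only about half of the expressing cells detectably show all three, which would matter if you were assembling a complex or pathway.

Your plasmids are only labels, though. A cell with one color gives you a position in each frame just as a cell with three does. Demanding all three would throw away usable tracks. Go ahead and follow any cell bright enough to track.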